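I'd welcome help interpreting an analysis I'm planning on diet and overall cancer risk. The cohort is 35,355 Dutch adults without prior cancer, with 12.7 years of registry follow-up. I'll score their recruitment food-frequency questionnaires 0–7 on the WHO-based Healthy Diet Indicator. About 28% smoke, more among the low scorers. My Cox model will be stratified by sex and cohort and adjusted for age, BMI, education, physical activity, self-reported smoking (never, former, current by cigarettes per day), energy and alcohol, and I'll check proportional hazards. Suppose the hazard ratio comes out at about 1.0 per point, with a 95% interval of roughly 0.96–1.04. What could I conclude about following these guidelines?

The concentration of smokers among low scorers stands out, because self-reported categories miss duration, inhalation and former smokers' past consumption. Some confounding by smoking will probably survive adjustment.

Its direction matters, though. Leftover smoking adds cancers to the low-scoring group, making a healthy diet look protective. That would be a concern if you found a hazard ratio of 0.9, but it cannot be hiding a benefit behind a result of 1.0. For it to have produced your null, the diet would have to be harmful by just enough to cancel it. With smoking status and amount already in the model, the remaining bias per point is likely to be small, and it doesn't change the reading.

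You could conclude that closer adherence, as measured by the Healthy Diet Indicator at recruitment, was not associated with overall cancer incidence over 12.7 years in this cohort. The interval is compatible with about 4% lower to 4% higher hazard per point. Assuming a log-linear relation, a three-point difference corresponds to roughly 0.88–1.12, so a large benefit across ordinary differences in score is unlikely, while a modest one remains possible.

Report it as an informative null, with the interval. It applies to this score and to all cancers combined, and leaves open effects on particular cancer sites or on cardiovascular disease.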